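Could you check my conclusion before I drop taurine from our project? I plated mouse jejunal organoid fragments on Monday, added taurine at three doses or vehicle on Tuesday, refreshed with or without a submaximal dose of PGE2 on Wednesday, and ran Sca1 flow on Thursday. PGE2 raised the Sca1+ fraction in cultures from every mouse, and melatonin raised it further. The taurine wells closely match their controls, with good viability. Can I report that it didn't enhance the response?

Yes. Such negatives can mislead when dosing starts around Day 3, as the spontaneous YAP activity that follows plating fades. PGE2 still works then, but a compound that only sustains YAP has little to act on. Your Tuesday addition was on Day 1, within the active period, and melatonin shows that enhancement was detectable.

Analyze the data as usual. For each mouse and dose, calculate (combination − PGE2 alone) − (taurine alone − vehicle). If the values cluster around zero, report no enhancement at those doses, with confidence intervals, and move on.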